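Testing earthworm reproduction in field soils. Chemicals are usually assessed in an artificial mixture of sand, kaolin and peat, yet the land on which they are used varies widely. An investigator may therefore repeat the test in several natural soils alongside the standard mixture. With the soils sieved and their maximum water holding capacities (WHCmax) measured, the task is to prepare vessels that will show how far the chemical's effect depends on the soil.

Juvenile counts arise from adults feeding and laying cocoons for weeks in moist soil, so they reflect water availability as well as toxicity. Availability depends on matric potential, often expressed as pF, the base-ten logarithm of suction in hPa. The conventional 40–60% of WHCmax serves artificial soil well. Fine pores hold water tightly, however, and a fine-textured soil at 60% may be near −1,600 hPa, where breeding can fail without any chemical. Soils should therefore be matched at about −40 hPa, or pF 1.6.

1. Pack three samples of each soil as in the test vessels, and determine dry bulk density.
2. Saturate them, then record equilibrium water contents at several suctions from pF 0 to 2.5 or higher, using a suction table and pressure plate.
3. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. This relates volumetric content θ to suction h through residual content θr, saturated content θs and shape constants α and n. Aggregated soils may require a weighted sum of two curves.
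4. Adopt the artificial soil's pF at 55% of WHCmax as the shared target.
5. Convert each soil's θ at that target to w = θ × water density/dry bulk density. Add water equal to dry mass × (w − existing gravimetric content), counting the dosing solution. Expect roughly 65–80% of WHCmax in natural soils, and record the value. Lacking a curve, begin at 70%, or 75% for fine soils, and adjust by tensiometer.
6. Blend the chemical into dry or slightly damp soil, then finish watering each vessel individually to avoid compaction.
7. Check moisture, and preferably suction, in vessels without worms after two days. Maintain water content within 10% of target.

This target has been tried in few soils, so confirm that the controls reproduce similarly. Toxicity may still differ severalfold, probably through organic carbon and pH.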